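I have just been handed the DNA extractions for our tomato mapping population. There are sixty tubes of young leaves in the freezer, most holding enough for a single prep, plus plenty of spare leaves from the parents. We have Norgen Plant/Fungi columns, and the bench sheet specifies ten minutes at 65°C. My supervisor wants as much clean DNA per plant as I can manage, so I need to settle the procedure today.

My instinct with scarce tissue is to heat it longer, but released DNA is useless to me unless the column catches it. This kit uses CTAB, and with young eudicot crop leaves its hot incubation can reduce recovery. Dissolved polysaccharides may interfere with binding, though that is unproven. For tomato, I can expect around one and a half times as much DNA by leaving the block off.

I will work as follows:

1. I will grind each frozen sample finely and use no more than 100 mg.
2. I will add 500 µL Lysis Buffer L and 1 µL RNase A, then vortex for 20 seconds.
3. I will leave the tubes at about 25°C for ten minutes, inverting two or three times. This is the change that matters. I must stay away from the cold air vent, since CTAB can precipitate.
4. I will mix in 100 µL Binding Buffer I and put the tubes on ice for five minutes.
5. I will spin the lysates through filter columns for two minutes at 20,000 × g, then follow the booklet through elution.

The support for this comes from one laboratory, so I will use the parental leaves first. I can halve ten frozen powders by weight and lyse one half of each at 25°C and the other at 65°C. From fluorometric yields, my fold change is exp(mean(ln(unheated/heated))), and I can test the log ratios with a Wilcoxon signed-rank test. I also want A260/A230 near 2.0–2.2 and an intact high-molecular-weight band.

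If that looks good, all sixty go through unheated, and each gets diluted from its own reading. I will note on the bench sheet that grasses and SDS kits should still start at 65°C.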